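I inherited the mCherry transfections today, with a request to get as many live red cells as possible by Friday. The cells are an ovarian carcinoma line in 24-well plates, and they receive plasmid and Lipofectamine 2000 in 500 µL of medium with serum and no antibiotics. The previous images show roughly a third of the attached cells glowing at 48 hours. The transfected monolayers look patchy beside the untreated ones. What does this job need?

Those gaps make me suspect caspase-dependent apoptosis, which nothing in our medium directly blocks. Photographing attached cells would miss the casualties. Inhibiting caspases could give me both more survivors and a larger red fraction, so I'll add 1 µL of 50 mM Q-VD-OPh per well, giving 100 µM, 20 minutes ahead of the complexes. It stays for all 48 hours, including any medium change. I can't assume this line will respond, so I'll run triplicates against 0.2% DMSO and count live red cells with the floaters pooled back in.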